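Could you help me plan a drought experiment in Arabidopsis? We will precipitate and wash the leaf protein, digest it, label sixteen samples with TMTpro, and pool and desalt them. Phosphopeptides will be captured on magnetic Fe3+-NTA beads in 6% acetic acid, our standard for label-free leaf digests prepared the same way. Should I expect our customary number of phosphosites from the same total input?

Leaf pigments and metabolites are the obvious worry, but your cleanup is the same one that already serves these beads. What is new is that you are asking a modified molecule to bind as the plain one does. An added group can alter those contacts even when the part being recognized is chemically intact. In zebrafish RNA imaging, a dye on the end of a guide RNA that its partner protein grips can abolish labeling, probably by upsetting folding or recognition.

Here the added group is TMTpro and the partner is immobilized iron. I suspect you will get fewer sites, and might mistake their absence for plant biology. That direction comes from experience with six-plex TMT and human digests, whose phosphopeptides tend to run through Fe3+-NTA tips and TiO2 under conditions suited to unlabeled peptides. On those tips, dropping from 6% to 0.5% acetic acid improves recovery.

Your tag and beads need their own test. Split a spare TMTpro-labeled leaf pool, loading half in 6% and half in aqueous 0.5% acetic acid, at about pH 3. Compare phosphopeptide counts, specificity and precursor areas of shared peptides. Then dry, desalt and re-enrich each flow-through under the mild conditions. If the stronger acid is costing you material, its flow-through should yield more phosphopeptide, and you should load the drought samples in 0.5%.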